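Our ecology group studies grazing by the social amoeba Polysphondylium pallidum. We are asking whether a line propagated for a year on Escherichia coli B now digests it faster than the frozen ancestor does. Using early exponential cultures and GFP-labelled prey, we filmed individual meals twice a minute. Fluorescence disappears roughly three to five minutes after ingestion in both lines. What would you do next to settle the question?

Most people would score more meals, but the ancestor is already so quick that an improvement could hide within a frame or two. Try slowing it first. Dense growth can lengthen bacterial destruction severalfold in Dictyostelium, though that may not transfer to your species. Harvest the ancestor across several densities and fix the lowest giving a median of 15–20 minutes with normal movement and ingestion. If one qualifies, compare both lines there, matching counts closely so that crowding cannot mimic adaptation. Your conclusion will cover that density only.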